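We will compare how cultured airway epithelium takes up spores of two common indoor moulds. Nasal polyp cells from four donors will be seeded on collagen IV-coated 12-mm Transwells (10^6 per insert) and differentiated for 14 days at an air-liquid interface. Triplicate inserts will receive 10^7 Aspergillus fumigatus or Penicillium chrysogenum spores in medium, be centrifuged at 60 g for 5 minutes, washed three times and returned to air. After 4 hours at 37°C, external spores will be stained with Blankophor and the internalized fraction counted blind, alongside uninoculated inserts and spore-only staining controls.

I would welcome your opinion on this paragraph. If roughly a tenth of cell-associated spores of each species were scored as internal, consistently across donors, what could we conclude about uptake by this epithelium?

I'll follow the spores from the inoculum. About ten per seeded cell land on the surface, and I first wonder whether spinning them down injures the tissue. At 60 g, a few millimetres of medium exert roughly 2 kPa, briefly and largely as uniform pressure. That is gentler than routine cell pelleting, so damage sufficient to explain a tenth of spores entering cells seems unlikely.

Next, the washes remove loose spores and some that are trapped in mucus. The species could be retained differently, which would matter if I were calculating uptake per spore added. Here the denominator is cell-associated spores, so those losses limit the scope of the result without invalidating it.

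Over four hours, the remaining spores can stay outside, enter cells or begin swelling. A. fumigatus is better suited to 37°C, but this is too short for much hyphal growth or for epithelial cells to digest spores beyond recognition. Few should disappear from the count.

At staining, any external spore that escapes Blankophor becomes an apparent internal one. Could resting spore coats or mucus hide a tenth of them? The spore-only controls would reveal that much staining failure for either species, and a small, soluble dye should penetrate a thin, washed mucus layer. Uninoculated inserts cover cellular structures mistaken for spores. Dye entering damaged cells would, if anything, lower the estimate.

With those controls clean, I would conclude that this epithelium internalizes a minority of associated spores, about 10% in four hours, to a similar extent for both moulds. Uptake is therefore not peculiar to A. fumigatus in these polyp-derived cultures. The result would not establish equal adhesion, a shared entry mechanism or subsequent killing, but the comparison stands as designed.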